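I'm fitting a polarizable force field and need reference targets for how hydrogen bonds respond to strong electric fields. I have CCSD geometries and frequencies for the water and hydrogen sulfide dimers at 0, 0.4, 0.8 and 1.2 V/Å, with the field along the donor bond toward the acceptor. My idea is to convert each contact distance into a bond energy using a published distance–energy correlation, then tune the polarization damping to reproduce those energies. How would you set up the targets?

Every energy target in your proposal comes from a contact distance. Under a field, that distance can barely move while polarization strengthens the binding, as happens in the water dimer. Your fit could therefore suppress the very response you want. Fit to binding energies against monomers in the same field.

First, confirm that each dimer series follows one conformer and that automatic reorientation was disabled. Repeat any doubtful optimization and frequency calculation at CCSD/aug-cc-pVTZ.

Second, optimize isolated water and hydrogen sulfide at every field, with their dipoles aligned. This is the most important addition. Zero-field references would build each molecule's own field stabilization into your pair interaction.

Third, obtain CCSD(T) energies for all species. Extrapolate the triple- and quadruple-zeta correlation energies with (64E₄ − 27E₃)/37 and add the converged Hartree–Fock part.

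Fourth, plot your targets, D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F). Larger D means tighter binding. It includes the cost of deforming and reorienting the monomers, so evaluate the force field by the same definition.

Fifth, find each donor stretch from its displacements and calculate Δν = ν(F) − ν(0). Do this for the monomers too, since they shift without a partner. A growing red shift and a longer donor bond support strengthening. Leave out the bends, which move in opposite directions in your two dimers.

Sixth, plot Δν against D. Expect qualitative agreement above about 0.5 V/Å. Your 0.4 V/Å point may show a red shift with unchanged or slightly weaker binding, in which case keep the energy.

To check the model's components, run symmetry-adapted perturbation theory in the field. Validate its total against the coupled-cluster interaction energy of monomers frozen as they sit in the dimer, rather than D. Expect electrostatics to supply half or more of the attraction, induction to grow from about a fifth, and dispersion's share to shrink.

These expectations come from limited evidence on isolated dimers. Liquids strengthen at lower fields, so validate bulk behaviour separately.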